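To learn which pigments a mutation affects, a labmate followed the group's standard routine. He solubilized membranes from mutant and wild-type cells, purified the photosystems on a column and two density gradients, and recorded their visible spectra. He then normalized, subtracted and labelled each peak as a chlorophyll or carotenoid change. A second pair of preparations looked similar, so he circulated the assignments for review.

Loosely bound carotenoid can accompany a photosystem through repeated purification, and the amount may differ consistently between strains. His reproducible signal at 350–520 nm could therefore arise with identical integral carotenoids.

What he lacks is a comparison across purification stages. He should halve the sucrose concentration of both samples with buffer, sediment them in parallel through fresh 10–30% sucrose in mild detergent, and measure the same oligomeric band under the original conditions. Each baseline-corrected spectrum is multiplied by N/Q, its chlorophyll count per monomer over its 550–750 nm integral. He can then lay the later mutant-minus-wild-type curve over the earlier one.

Assignments remain plausible where shape and amplitude persist and exceed differences between wild-type preparations. A carotenoid signal that disappears under a steady chlorophyll difference points to loose material, whereas changes in both suggest damage or free chlorophyll. Support for any fixed number of gradients is slim, so a partly reduced signal needs another round. If weakly bound pigments interest him, he should present both stages, because cleaning could erase a real effect.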